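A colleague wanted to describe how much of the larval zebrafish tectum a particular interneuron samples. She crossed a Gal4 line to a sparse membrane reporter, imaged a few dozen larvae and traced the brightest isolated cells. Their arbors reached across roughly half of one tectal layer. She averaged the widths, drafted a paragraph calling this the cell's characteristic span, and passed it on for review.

The tracing is careful, but every larva carries the same driver, which might itself restrict growth. Neither brightness nor more larvae can exclude that. The concern comes from limited fly observations, so test it here. Measure familiar neurons labeled by this line against their counterparts in other lines, looking for shortening across types. Then label the interneuron with an unrelated driver and the same reporter, recognizing it by soma and projection. Keep the half-layer span if it recurs, and adopt the wider span if one appears. Meanwhile, call it line-specific and possibly an underestimate.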